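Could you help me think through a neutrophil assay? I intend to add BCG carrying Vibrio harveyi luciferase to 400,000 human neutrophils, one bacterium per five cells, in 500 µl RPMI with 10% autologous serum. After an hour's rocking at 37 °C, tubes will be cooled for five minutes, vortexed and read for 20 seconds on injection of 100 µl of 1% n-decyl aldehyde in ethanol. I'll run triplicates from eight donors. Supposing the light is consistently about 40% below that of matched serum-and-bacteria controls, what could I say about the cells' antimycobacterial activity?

The signal starts with about 80,000 bacteria per tube. Nothing is washed away or transferred, so both free and ingested organisms remain in the reading. To emit light, each needs active luciferase, reduced flavin from its own metabolism, oxygen and the added aldehyde.

The aldehyde must cross the plasma and phagosomal membranes to reach ingested bacteria, raising the possibility that healthy organisms stay dark simply because they are inside cells. To explain the result, at least 40% of the bacteria would have to be effectively cut off from substrate. Decanal, however, is small, uncharged and lipophilic, and already has to cross the much less permeable mycobacterial envelope. It is supplied at a nominal concentration of roughly 9 mM, with about 17% ethanol, which further increases membrane permeability. So few neutrophils cannot sequester much of that excess, and access should be quick relative to the 20-second reading.

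The neutrophils could also consume oxygen or intercept the emitted light. At only 800,000 cells per millilitre, with about one in five at most ingesting a bacterium, oxygen use should be modest, and rocking and vortexing replenish it. This dilute, nearly colourless cell suspension should also absorb far too little light to account for a 40% loss.

Finally, reduced flavin ties the signal to bacterial metabolism, so injured organisms can dim without dying. BCG barely multiplies in an hour, so the difference reflects an effect on the bacteria originally added.

The result would therefore support real, rapid antimycobacterial activity, reportable as a roughly 40% neutrophil-dependent reduction in BCG luminescence at one hour relative to matched serum controls. It indicates loss of bacterial metabolic activity or viability. Stating specifically that 40% were killed would require colony counts after lysing the neutrophils and dispersing clumps.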